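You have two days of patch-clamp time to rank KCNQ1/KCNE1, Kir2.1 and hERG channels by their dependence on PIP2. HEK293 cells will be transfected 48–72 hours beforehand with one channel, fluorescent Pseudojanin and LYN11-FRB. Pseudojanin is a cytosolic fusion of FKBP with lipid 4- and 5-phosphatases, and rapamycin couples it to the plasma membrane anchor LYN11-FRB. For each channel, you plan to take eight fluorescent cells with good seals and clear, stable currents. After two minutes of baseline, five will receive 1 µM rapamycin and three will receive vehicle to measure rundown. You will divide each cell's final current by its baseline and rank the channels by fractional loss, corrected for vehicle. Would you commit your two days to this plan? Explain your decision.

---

Let's see what could make fractional loss misrepresent dependence. Rundown differs among these channels, but each has its own vehicle group, which should do for a coarse ranking. Some fluorescent cells may lack the anchor, though cotransfected plasmids usually travel together and failures should not favor one channel. Pseudojanin also removes PI4P, but that helps keep PIP2 down and applies to all three. A direct rapamycin effect is possible, although I would expect it to be small beside strong depletion.

What about the denominator? We are treating baseline as the current at normal PIP2, yet the phosphatases have been in the cell for two or three days. Rapamycin only relocates them. They are already active, and a cytosolic enzyme can meet the membrane by diffusion, so strongly expressing cells may be partly depleted before we patch, though some labs find this and others do not.

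Now combine that with choosing clear, stable currents. The most dependent channel would be the one most suppressed beforehand, and we would discard those cells as poor expressers. We would keep cells with little phosphatase, or with a residual current that is partly endogenous, and both could respond weakly to rapamycin. A more tolerant channel would pass selection even with abundant enzyme, then show a substantial fall. That could compress or even reverse the ranking. Vehicle cells would not expose it, since they have the same history and pass the same selection.

I cannot tell how much early depletion our expression levels will cause. But I know KCNQ1/KCNE1 needs PIP2 to open, so I think the risk is serious, especially as the resulting traces would look perfectly respectable.

So I would not commit to the plan as written. I would transfect a parallel group for each channel with phosphatase-dead Pseudojanin, and record baseline current density from every well-sealed cell within one fixed fluorescence range, including cells with almost no current. Those short recordings go first. If active and dead baselines are comparable, we finish the rapamycin series and rank as intended. If a channel is already suppressed, we report that as evidence of dependence and leave its fractional loss out of the ranking.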